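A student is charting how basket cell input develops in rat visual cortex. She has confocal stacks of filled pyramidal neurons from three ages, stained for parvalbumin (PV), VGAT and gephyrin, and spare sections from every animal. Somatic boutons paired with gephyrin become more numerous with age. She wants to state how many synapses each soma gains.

**1. How does a contact enter her count?**

A bouton must touch the soma and face enough gephyrin to be detected. In mouse neocortex, roughly a fifth to a third of somatic inhibitory synapses lack detectable gephyrin, especially those with small boutons. Her rise could therefore reflect gephyrin accumulating at existing synapses.

**2. What should she count instead?**

She should stain spare sections with GABA-A receptor α1 added and mark all touching PV/VGAT boutons with gephyrin hidden. Because some are bystanders, she should accept only those with receptor between bouton and soma, setting distance limits against shifted-channel controls. She then scores gephyrin through every plane and reports appositions, confirmed synapses and the gephyrin-positive fraction per cell and animal.

**3. Could she just apply a correction from mice?**

No, because the fraction varies with cell and method, and laboratories disagree about it. She must calibrate each age, particularly as α1 also rises during development. Serial electron microscopy of some marker-negative contacts will show whether she is missing synapses.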